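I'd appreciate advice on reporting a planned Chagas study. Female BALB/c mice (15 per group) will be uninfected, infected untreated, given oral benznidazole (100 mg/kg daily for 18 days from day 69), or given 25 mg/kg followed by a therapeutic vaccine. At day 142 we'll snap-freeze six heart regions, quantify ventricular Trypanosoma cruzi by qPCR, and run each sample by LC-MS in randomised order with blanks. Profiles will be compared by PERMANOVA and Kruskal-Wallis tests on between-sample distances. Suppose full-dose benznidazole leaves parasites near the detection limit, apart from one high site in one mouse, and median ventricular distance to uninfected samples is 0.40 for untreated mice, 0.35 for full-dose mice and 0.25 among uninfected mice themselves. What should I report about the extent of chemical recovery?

The reference for full recovery is 0.25, since healthy samples differ that much among themselves. Infection adds 0.15, of which 0.10 remains after full-dose treatment.

If incomplete recovery were the wrong conclusion despite clean blanks and randomised runs, the cause would probably lie in the tissue itself. The mouse with one high parasite site is a candidate. However, even if its whole heart were abnormal, it would supply only about one fifteenth of its group's distances and barely move the median. Holding that median at 0.35 requires changes in many animals. Residual benznidazole could also separate treated from uninfected profiles, but about eight weeks of washout makes that implausible. Lasting effects of the drug cannot be separated from those of infection, although either would still be a departure from normal.

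The report should state that full-dose benznidazole reduced ventricular parasites to near the detection limit, with one focal exception, while ventricular chemistry recovered only partly by about 56 days after treatment. Descriptively, about one third of the excess median distance was removed and two thirds remained, with uncertainty to be assessed by mouse because pairwise distances share animals. This does not mean that one third of metabolites recovered, or that the remaining changes are permanent.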